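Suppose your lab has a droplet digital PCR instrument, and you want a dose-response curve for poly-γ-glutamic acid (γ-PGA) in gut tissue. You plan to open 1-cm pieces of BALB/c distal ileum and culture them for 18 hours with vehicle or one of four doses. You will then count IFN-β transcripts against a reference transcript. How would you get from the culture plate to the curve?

Most of you would pick up the tissue and aspirate the well. Your curve could then look flat despite real induction. These explants can drop villi into the medium, and at 18 hours those villi are where γ-PGA raises IFN-β mRNA. The leftover wall and Peyer's patches show no clear increase. My bet is that the responsive cells ride off inside the villi. However sensitive your instrument is, it cannot count what went into the waste flask.

So make two RNA samples per well. Homogenize the tissue for one, and collect the loose villi for the other. As a first try, I'd gently rinse tissue and well with cold PBS, add the rinses to the medium, and spin at 500 × g for 5 minutes at 4 °C. Look under the microscope to see that villi came down, and lyse them straight away.

Within each mouse, keep patch status the same across doses, because villi from patch-bearing pieces respond more strongly. Divide each IFN-β-to-reference ratio by its matched vehicle ratio, and draw one curve for each fraction.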